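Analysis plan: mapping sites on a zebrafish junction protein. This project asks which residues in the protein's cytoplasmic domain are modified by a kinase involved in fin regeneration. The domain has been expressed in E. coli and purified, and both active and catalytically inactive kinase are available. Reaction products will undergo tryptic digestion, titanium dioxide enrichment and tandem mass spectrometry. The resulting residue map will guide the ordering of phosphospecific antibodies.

Rationale. Confident identification will not be sufficient for inclusion on the map. A bacterially produced domain can yield phosphosites without the kinase, potentially as many as the kinase adds. Evidence on how common this is remains limited and mixed, so we will establish the level in our material.

Reactions. The essential element is a replicated domain-plus-ATP control. Four such tubes and four with active kinase will be prepared from one batch. Background is detected irregularly, and a site with detection probability p is missed in n independent runs with probability (1 − p)^n. For p = 0.5, that is 50% with one control and about 6% with four.

Processing. Each tube will receive the same amount of β-casein before digestion. Enrichment, acquisition and search settings will be identical, and controls will be injected first to limit carryover.

Measurement. We will merge all peptides covering a site and count detections per condition. Each phosphopeptide's area will then be extracted from every run, whether or not it was identified there, and divided by the standard's signal. Kinase-to-control ratios will be assessed against replicate variation.

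Decisions. Sites that appear reproducibly with kinase and are absent from controls will be called kinase-dependent. Sites present in controls but seemingly elevated will be called possible targets until quantification confirms the increase. Unchanged sites will not be attributed. Control data will accompany every entry.

Confirmation. For antibody candidates, we will compare radiolabel incorporation into the wild-type domain and alanine mutants, which measures only new phosphate. Domain-only and kinase-only reactions will run alongside. Inactive kinase will test for contaminating activity, and omitting ATP will show whether background preceded the incubation.

Limits. Poorly covered regions will be flagged for independent testing, since real targets can escape mass spectrometry. We will make no claims about site preference without occupancy data, or about regenerating fins without cellular evidence.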